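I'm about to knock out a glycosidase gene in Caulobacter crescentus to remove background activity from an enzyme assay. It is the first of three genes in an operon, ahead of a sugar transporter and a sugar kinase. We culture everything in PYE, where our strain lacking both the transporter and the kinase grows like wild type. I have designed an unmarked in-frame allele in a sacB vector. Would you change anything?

Go ahead with your in-frame allele. Such deletions can become unrecoverable when they reduce expression of essential downstream genes, and that is when a retained, co-oriented cassette with its own promoter is worth using. Your cells grow normally without either downstream gene, so reduced expression would not threaten them. Select integrants, grow them without antibiotic, and counterselect on PYE with sucrose. With equal arms and no fitness cost, expect roughly half the segregants to carry the deletion. Confirm the junction and vector loss, then measure the background activity.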